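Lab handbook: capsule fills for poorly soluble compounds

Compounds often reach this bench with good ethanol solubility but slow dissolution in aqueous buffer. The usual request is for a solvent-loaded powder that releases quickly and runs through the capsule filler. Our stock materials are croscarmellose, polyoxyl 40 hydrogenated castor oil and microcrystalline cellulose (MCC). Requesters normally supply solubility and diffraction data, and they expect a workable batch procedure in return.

Load the compound onto croscarmellose first, and keep MCC out until drying is finished.

1. Dissolve one part compound and 0.25–0.75 parts of the surfactant in minimal ethanol, then knead with 2.5 parts croscarmellose. Including MCC here is convenient, but for a susceptible drug it can halve early release.
2. Dry for a day at 40 °C and collect the 0.3–0.85 mm fraction, so that granule size does not confuse comparisons.
3. Mix in dry MCC until Carr's index, 100 × (tapped density − bulk density) / tapped density, is about 20% or lower. Adequate flow may take ten parts.
4. Run dissolution beside a dry blend and an identical, equally sieved formula dried with MCC. This check is essential because drying with MCC speeds up some formulations, outcomes vary by laboratory, and support for this recipe is limited to ezetimibe.
5. Select the route, then the surfactant level, from the early time points. A highly soluble, barely crystalline powder can still release slowly, and more surfactant may not rescue it.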